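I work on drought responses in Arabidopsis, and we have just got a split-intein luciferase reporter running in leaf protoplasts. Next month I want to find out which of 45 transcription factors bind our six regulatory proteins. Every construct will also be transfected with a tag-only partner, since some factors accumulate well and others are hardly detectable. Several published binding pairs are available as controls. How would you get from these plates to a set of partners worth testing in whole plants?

I would first establish how much light a non-binding pair gives at each expression level, and judge every candidate against that.

Call the pair reading S and the two tag-only readings B and P. Mass action suggests using S/(B × P), but this works only if background is proportional to the product. It can be considerably flatter, in which case your barely detectable factors would rise to the top merely through their small denominators. That behavior has been characterized in just one assay setup, so measure the slope in protoplasts instead of importing a value.

**Build the reference set.** Assemble several dozen combinations with no reason to associate, running from the smallest to the largest B × P you expect. Because your proteins share a stress pathway, include partners from unrelated processes. Prepare additional combinations for validation.

**Run everything together.** The reference set, validation pairs, candidates, published binders and all tag-only controls belong in one experiment.

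**Find the line.** With base-ten logarithms, regress log S on log(B × P) for the reference set alone, obtaining intercept α and slope β. Adding candidates risks treating true binding as background.

**Score and select.** Compute log S − α − β·log(B × P) for each pair and put the largest first. A pair at zero matches background, while one at 0.3 gives about double. For approximately 95% specificity, keep those above the reference set's 95th percentile.

**Verify.** Reference scores plotted against log(B × P) should lie in a tight, uncurved strip. The validation pairs must lie level too, which is the real test because they did not shape the fit. Mark any candidate outside the reference range as uncertain. See whether the score separates published binders from validation pairs better than raw or divided signals do, using ROC area and recovery at a stringent cutoff. Expect little advantage over division if β is about one.

Take the best scorers into plants. A favorite that scores poorly may still bind, so try moving its tag to the other end.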